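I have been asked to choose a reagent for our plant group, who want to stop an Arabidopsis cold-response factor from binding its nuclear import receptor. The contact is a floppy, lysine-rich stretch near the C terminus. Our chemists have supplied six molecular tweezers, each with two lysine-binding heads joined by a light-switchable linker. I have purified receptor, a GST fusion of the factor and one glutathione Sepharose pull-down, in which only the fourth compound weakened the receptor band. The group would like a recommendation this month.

Before I recommend the fourth compound, I need to ask whether it is simply the one that stays off the resin. Tweezers like these can adsorb to glutathione Sepharose, which could drain them from solution or tether receptor to the beads. Either would make a good inhibitor look useless. I will mix bait-free beads with receptor and each compound, then wash. Lasting yellow colour or extra retained receptor invalidates that compound's pull-down.

The comparison itself belongs in solution, by fluorescence anisotropy.

1. I will order a Cy5-labelled peptide covering the stretch today, since synthesis takes time.
2. I will titrate receptor into 50 nM peptide in PBS, with matched solvent, until the signal levels off. That gives the uninhibited KD.
3. I will preincubate fresh peptide with each compound at 20 µM, provided all dissolve, preparing E and Z samples separately with 520 nm and 365 nm light. Compound goes first because it may fail to displace a tight complex. I will keep timings identical and watch for drift.
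4. I will add receptor from a stock containing the same peptide and compound concentrations, so neither is diluted.
5. I will fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), where S = F + x + KD. F is total peptide, x is total receptor, and r0 and rmax are the free and saturated anisotropies.
6. I will divide each apparent KD by the uninhibited KD and choose the largest reproducible ratio, which is neither a Ki nor an IC50.

Curves that never level off need more receptor, and compounds with unresolved confidence intervals are tied. I also need total intensities, a free-dye control and an aggregation check, since quenching alone proves no competition. The approach has little precedent beyond one protein pair, so I will confirm with full-length pull-downs wherever the bead control is clean.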